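When does agreement between measurements count as evidence? Optical probes estimate muscle oxygen at two distances from a light source. Both light paths include overlying fat, which probably dampens the change seen during exercise, so the readings can match while both are wrong. Agreement cannot exclude a fault to which both measurements are exposed.

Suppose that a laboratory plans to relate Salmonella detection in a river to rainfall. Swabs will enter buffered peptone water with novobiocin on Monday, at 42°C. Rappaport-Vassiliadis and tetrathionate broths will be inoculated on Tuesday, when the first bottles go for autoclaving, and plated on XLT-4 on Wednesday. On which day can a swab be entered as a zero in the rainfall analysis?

Each zero would rest on two results with one vulnerability. As both light paths cross fat, both culture routes cross a selective broth. Losses there create false zeros, and because recovery varies seasonally, they could distort the apparent effect of rain.

Friday will serve, provided that Tuesday's work changes. Both broths can miss surface-water Salmonella that direct plating recovers, possibly because the cells are stressed. Before discarding each pre-enrichment, streak it onto XLT-4 and incubate at 37°C. Read these plates on Wednesday and Thursday, and the broth plates on Thursday and Friday. Enter zero only when all three routes are negative, with no suspect colony awaiting confirmation, and keep the routes unchanged all year.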